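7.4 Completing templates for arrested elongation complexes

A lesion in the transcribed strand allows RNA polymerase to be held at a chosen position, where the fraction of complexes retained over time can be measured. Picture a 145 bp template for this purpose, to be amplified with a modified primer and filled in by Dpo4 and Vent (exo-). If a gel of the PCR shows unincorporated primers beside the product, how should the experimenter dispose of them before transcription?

The usual approach is to add Exonuclease I to the finished fill-in reaction, but with primers and dNTPs remaining, this can create primer dimers at 37 °C. The warning derives from laboratory experience and lacks a controlled comparison. Thermophilic polymerases cannot be assumed idle at that temperature, and the nuclease, being specific for single strands, leaves duplex dimers behind. Direct addition is therefore reserved for PCRs with undetectable primers. For this template, remove the polymerases and dNTPs on a silica column immediately after fill-in, restore an exonuclease-compatible buffer containing magnesium, and then digest for 4 min at 37 °C.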